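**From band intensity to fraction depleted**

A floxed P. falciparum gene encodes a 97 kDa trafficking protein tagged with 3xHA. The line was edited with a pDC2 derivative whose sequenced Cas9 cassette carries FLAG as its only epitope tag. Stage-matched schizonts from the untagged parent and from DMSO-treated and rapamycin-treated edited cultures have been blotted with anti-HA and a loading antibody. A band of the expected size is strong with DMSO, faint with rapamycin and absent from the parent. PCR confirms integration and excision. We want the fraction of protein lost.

Begin with what contributes to a band. Within the detector's linear range, and after subtracting local background, its intensity is

I = kL(T + N + C).

Here k is the detection factor and L is the amount loaded. T represents the tagged target, N any native protein that cross-reacts, and C any other introduced HA protein at that position.

The parent has neither T nor C, so it measures N alone. Its blank lane gives N ≈ 0 but says nothing about C.

C matters when the editing plasmid encodes 3xHA-Cas9, as many pDC2 plasmids do. That protein can persist after short selection, producing a 168 kDa band and, on limited evidence, a presumed fragment near 95 kDa. If a fraction f of the target remains, the treated-to-control ratio becomes

R = (fT + C)/(T + C).

With C equal to T, even f = 0 gives R = 0.5. Such a line needs a control expressing Cas9 without the tagged target, along with evidence of which band is which.

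In this line, however, Cas9 carries only FLAG. Anti-HA will detect neither the intact enzyme nor its pieces, however long they persist. Therefore C = 0 and R = f. The parent is a sufficient negative control, and the ordinary calculation applies.

1. Choose an unsaturated exposure in which both antibodies respond linearly.
2. Measure the 97 kDa band in the two edited lanes with equal boxes, and subtract local background.
3. Divide each value by its lane's loading signal, which removes L.
4. Divide the normalized rapamycin value by the normalized DMSO value, which cancels k and gives f.
5. Report depletion as 100 × (1 − f) percent, with the spread across independent treatments.

The band has the predicted size, is missing from the parent and falls on excision. Assign it to the target, and count the faint remainder as residual trafficking protein.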